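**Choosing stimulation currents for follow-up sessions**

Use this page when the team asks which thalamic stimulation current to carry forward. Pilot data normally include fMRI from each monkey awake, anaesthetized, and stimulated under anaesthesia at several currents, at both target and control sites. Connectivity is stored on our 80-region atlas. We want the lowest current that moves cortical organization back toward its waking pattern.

1. **Register the score before ranking currents.** Use the first diffusion gradient's maximum minus minimum, with cosine affinity and 10% density. Default normalized angle at that density can miss re-expansion, so you could reject an effective current.
2. **Schedule normalized angle runs at 10%, 50% and 90%.** Kernel and density can change which currents appear to work. Hold alpha at 0.5, since it seldom alters much.
3. **Inspect graphs for disconnected pieces.** These inflate range and can mimic recovery. If you find any, reprocess everything at higher density.
4. **Tabulate standardized effects against unstimulated anaesthesia for every pipeline.** Raw ranges from different pipelines are not comparable.
5. **Look for consistent expansion at the target and none at the control site.** This guards against nonspecific effects and lucky p-values.
6. **Cross-check before recommending the lowest qualifying current.** Evidence for these settings is limited, and range can miss arousal. Consult behavioural scores, the second gradient's range and eigenmode-based hierarchical integration, which may track arousal more closely.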